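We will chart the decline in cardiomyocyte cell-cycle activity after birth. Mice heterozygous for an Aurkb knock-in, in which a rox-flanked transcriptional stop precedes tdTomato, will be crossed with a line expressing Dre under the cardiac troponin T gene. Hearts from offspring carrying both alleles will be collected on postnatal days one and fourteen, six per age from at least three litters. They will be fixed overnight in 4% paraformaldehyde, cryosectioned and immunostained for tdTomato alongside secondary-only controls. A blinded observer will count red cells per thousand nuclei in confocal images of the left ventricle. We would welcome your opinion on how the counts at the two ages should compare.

This reporter requires two events. Dre removes the stop cassette in troponin T-expressing cells, and the Aurkb promoter then drives tdTomato when those cells enter the cell cycle. Excision is permanent, but the red signal fades after transcription stops, so it marks cardiomyocytes with current or recent cell-cycle activity.

A leaky stop could in principle label dividing fibroblasts or endothelial cells. To alter the comparison, however, read-through would have to give visible staining in numbers rivalling the true positives, and preferentially at day fourteen. Such cassettes normally suppress expression strongly, and any leak would still depend on the Aurkb promoter, which is less active across the heart at the later age. It should not obscure or reverse a decline of the size expected here.

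On day one, many mouse cardiomyocytes are still cycling. Most complete a final round of DNA synthesis and become binucleate during the first week to ten days, and by day fourteen the great majority have withdrawn. Lingering tdTomato may keep some of these visible. Meanwhile, binucleation and expansion of non-myocytes enlarge the denominator, so the figures should be reported as red cells per thousand total nuclei, as planned.

Counts should be clearly higher on day one and much lower on day fourteen, probably by severalfold or more. Six hearts per age from several litters, scored blind and analysed per heart, should be adequate to show that decline.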